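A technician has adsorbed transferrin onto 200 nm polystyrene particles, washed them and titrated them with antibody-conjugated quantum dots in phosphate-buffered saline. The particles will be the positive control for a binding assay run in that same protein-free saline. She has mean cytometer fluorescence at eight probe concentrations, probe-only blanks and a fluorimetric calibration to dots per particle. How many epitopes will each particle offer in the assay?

Fit the saline titration and use its plateau. At probe concentration c, sites fill in proportion to c and empty at a constant rate, giving occupancy c/(K + c), where K is the half-saturating concentration. Fluorescence follows occupancy, so allowing a slope h gives blank-subtracted F = Fmax·cʰ/(Kʰ + cʰ). With about one antibody per dot, calibrated Fmax approximates epitopes per particle.

In 50% serum, this count could overstate access ten- to twentyfold, probably because loosely associated proteins screen epitopes. These particles are measured and used in protein-free saline, so the count stands.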